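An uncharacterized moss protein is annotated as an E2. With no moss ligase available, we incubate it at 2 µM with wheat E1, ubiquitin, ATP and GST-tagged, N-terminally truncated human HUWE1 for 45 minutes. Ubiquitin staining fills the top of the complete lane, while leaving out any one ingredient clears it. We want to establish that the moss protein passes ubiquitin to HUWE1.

Start from what could generate the staining. As rough bookkeeping, let B be background, P any signal caused by the E2's physical presence, and C the signal requiring its catalytic cysteine.

The complete lane contains B + P + C, and the no-E2 lane contains B. Their difference, P + C, can be large even when C is zero, however often we repeat it. We cannot assume P away, since this HUWE1 construct can make chains with an unchargeable E2 variant, although the evidence is limited.

Isolating C requires a lane containing B + P. A folded, unchargeable cysteine-to-alanine mutant, identically purified and also at 2 µM, supplies it:

C = wild-type signal − mutant signal.

A carrier must also hold ubiquitin. Incubate 2.5 µM E2 with 300 nM E1, 20 µM ubiquitin, 5 mM ATP and magnesium for up to ten minutes at room temperature. Look for an 8.5 kDa shift on a nonreducing gel that reduction abolishes.

That shift, together with a mutant lane at background, supports transfer. A smeared mutant lane leaves the question open, so retry with shorter times or full-length ligase.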